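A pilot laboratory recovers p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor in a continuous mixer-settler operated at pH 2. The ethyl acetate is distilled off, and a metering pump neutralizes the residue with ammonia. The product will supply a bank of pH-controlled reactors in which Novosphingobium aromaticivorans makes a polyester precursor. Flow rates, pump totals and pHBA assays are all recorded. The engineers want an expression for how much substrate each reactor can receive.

The expression follows from tracing what the ammonia neutralizes.

1. At pH 2, most carboxylic acids are largely uncharged, so many enter the solvent alongside pHBA. Distillation leaves the nonvolatile ones in the residue.

2. Let that residue contain P moles of pHBA and X equivalents of other acids. Reaching neutrality takes about P + X moles of ammonia. The ammonium carried per substrate is therefore R = (P + X)/P = 1 + X/P. Obtain R by dividing the moles of ammonia pumped by the moles of pHBA assayed.

3. Supplying a cumulative pHBA concentration C brings in R × C of ammonium. If pH control adds a net a moles per mole of pHBA, the final concentration is approximately N = (R + a)C.

4. This organism's conversion begins to deteriorate around N = 100 mM. Hence C should stay below 100/(R + a) mM. Use a = 0.6 until your own reactor records replace it.

5. A crude residue can have R near 4, allowing only about 20 mM. With R near 1, the allowance is about 60 mM. Choosing C from experience with pure pHBA silently assumes X = 0, and extra aromatics in the residue will not repay the inhibition.

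6. The main way to raise C is thus to shrink X. Operate the mixer-settler at pH 5.5, with two contacts at equal phase volumes. Stronger acids should remain ionized in the liquor, while pHBA can still be recovered. Strip the solvent repeatedly with plain water, which adds no cations and leaves colored material behind. Concentrate that water to about 75 mM, neutralize with ammonium hydroxide, and determine R again.

7. If R is close to 1, start with C = 45 mM, delivered in increments that hold unconverted pHBA below 20 mM.

The balance is firmer than the biological limit. Organic inhibitors may contribute, and biomass feeds above about 50 mM are unproven. Assay the outgoing liquor for lost pHBA, and confirm nearly one mole of product per mole fed.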